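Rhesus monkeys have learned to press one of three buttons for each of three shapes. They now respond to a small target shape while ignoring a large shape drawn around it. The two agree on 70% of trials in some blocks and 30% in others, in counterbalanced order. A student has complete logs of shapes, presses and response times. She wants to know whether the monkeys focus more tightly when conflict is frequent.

**1. What would a quick analysis get wrong?**

It could credit attention for any congruency-by-block interaction that survives previous-trial adjustment. Yet a distractor can retrieve the press made at its last appearance, even several trials ago, speeding that press if it is needed again.

**2. Why would that differ between blocks?**

With congruent proportion p, the presses match with probability p on congruent trials and (1 − p)/2 on incongruent trials. The gap is 0.55 in one block type and −0.05 in the other, so retrieval alone yields an interaction of 0.6 times the matching benefit.

**3. What should she do?**

Before exclusions, she should find each distractor's latest occurrence within monkey and block, coding `match` as +0.5 if that press is required now and −0.5 otherwise. After dropping first appearances and trials with current, previous or last-occurrence errors, she should fit multilevel `cong * block_type` models with and without `match`. If the interaction vanishes, retrieval suffices. Human findings are mixed and may not transfer, so she should check that her monkeys show a matching benefit.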